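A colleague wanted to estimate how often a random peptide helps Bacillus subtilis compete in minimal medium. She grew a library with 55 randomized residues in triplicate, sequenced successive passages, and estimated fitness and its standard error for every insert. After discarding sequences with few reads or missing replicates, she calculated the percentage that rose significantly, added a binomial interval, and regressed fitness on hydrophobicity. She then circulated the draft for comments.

The draft needs to establish how many independent peptides it contains. Library construction and later mutation can generate variants a residue or two apart. These are real molecules in the shared starting stock, so they can clear both of her filters. One family can account for a fifth of the sequences, pushing the percentage up if it wins and down if it loses. Either way, the interval is too tight, and that family may dictate the slope. Evidence on typical family sizes is limited, so she should measure her own.

She should first count residue mismatches for all pairs, including the fixed flanks, switching to edit distance where lengths differ. A histogram should show unrelated pairs near L(1 − Σp²), with L random positions and residue frequencies p. For her library, that is roughly 52. Pairs near zero are relatives.

Next she should apply single-linkage clustering over a range of cutoffs and choose one on a plateau of unchanged membership. Without a plateau, she should examine alignments and report sensitivity to the cutoff. A table of family sizes and apparent hits will show how concentrated the evidence is. If it contains only singletons, her counting stands.

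Otherwise, the essential change is to recalculate with families as the units. Each is represented by the member with the greatest weight, w = 1/SE², regardless of which is fittest. The rate is significantly rising representatives divided by families, and the interval uses those same counts. Both sequence and family totals belong in the report.

The regression needs a random effect for family. For R², she should use family means, Σwx/Σw, weighted by Σw. Since many singletons shrink mixed-model residuals, she should also confirm the trend with representatives only.

Finally, the word "helps" claims too much. Rising lineages merely beat the population mean, and clustering cannot recover harmful peptides lost before or during filtering.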